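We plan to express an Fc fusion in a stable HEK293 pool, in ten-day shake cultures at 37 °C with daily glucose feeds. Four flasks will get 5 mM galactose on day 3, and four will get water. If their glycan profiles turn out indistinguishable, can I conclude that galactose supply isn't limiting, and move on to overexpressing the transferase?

You would be setting a single small dose against a similar nutrient that is replenished every day. When a supplement forms so little of what cells are offered, a flat response may only mean that little of it was used. Your galactose could be lost among the glucose, sending you into cell engineering when a feed change would do.

In CHO cultures, galactose can do almost nothing as a bolus and still work as a large share of the sugar feed. Ratio, dose or timing could explain that, and findings vary among labs, so for HEK293 it is a suspicion to test.

Call a null "inactive as a 5 mM bolus". Then replace 10, 21, 42 and 83% of the glucose mass with galactose at every feed, keeping glucose-only controls and making sure that glucose never runs out. Compare those profiles before you start cloning.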